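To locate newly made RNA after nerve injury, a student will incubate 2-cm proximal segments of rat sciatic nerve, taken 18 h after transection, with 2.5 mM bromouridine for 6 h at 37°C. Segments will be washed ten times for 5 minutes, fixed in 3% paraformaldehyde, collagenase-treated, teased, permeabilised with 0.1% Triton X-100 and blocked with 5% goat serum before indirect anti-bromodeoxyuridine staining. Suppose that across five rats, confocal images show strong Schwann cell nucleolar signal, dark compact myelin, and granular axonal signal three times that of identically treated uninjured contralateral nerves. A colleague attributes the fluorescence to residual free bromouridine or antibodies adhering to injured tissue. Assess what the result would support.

The result would support the presence of newly made RNA in Schwann cells and axons, with more in the axons after injury. Neither of the colleague's explanations fits well.

Free bromouridine is a small, soluble nucleoside that paraformaldehyde does not efficiently fix in place. Ten washes, followed by fixation, teasing, permeabilisation and the staining washes, give it ample opportunity to leave. Any remainder would be diffuse and would have no reason to concentrate in nucleoli or axonal granules. Bromouridine incorporated into RNA is retained, and anti-bromodeoxyuridine antibodies recognise it.

Antibody sticking deserves a little more thought, because the contralateral nerve does not share the injury. However, damaged tissue tends to give background along cut surfaces, debris and connective tissue. Here, in serum-blocked fibres, the signal picks out nucleoli, the most active sites of transcription, which is the pattern expected when labelling and detection are working. Dark myelin also argues against indiscriminate coating of the fibres. Sticking would have to create a separate granular signal inside axons across five rats, which is much less likely than detection of the same labelled RNA. An injured segment incubated without bromouridine would be the direct confirmation.

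The threefold difference is therefore reasonably read as an injury-associated increase in axonal RNA made during the six-hour incubation. Because the segments lack neuronal cell bodies, that RNA was made within the nerve, although the images do not identify its precise source.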